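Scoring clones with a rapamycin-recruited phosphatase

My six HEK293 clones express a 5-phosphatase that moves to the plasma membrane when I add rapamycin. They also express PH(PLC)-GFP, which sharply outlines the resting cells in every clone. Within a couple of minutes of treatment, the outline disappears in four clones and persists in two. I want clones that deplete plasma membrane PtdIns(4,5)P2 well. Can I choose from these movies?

The usual first move is to measure how much sensor leaves the membrane, and that is appropriate for your clones.

The readout can mislead when PH(PLC) fails to engage the lipid of interest. In Arabidopsis roots, it may remain cytosolic through a large kinase-induced rise, so lines need direct lipid assays. Your sensor already sits on the plasma membrane in every clone. It is bound to the pool you intend to remove, and its release is a standard readout of depletion in these cells.

Record a baseline, add rapamycin, and keep the imaging settings fixed. Subtract background, calculate membrane/cytosol intensity for each cell, and divide by that cell's baseline ratio. Compare cells of similar sensor brightness across several independent dishes, including vehicle and a control lacking the active phosphatase.

Keep the clones with the fastest, deepest and most uniform decline, which will probably be among your four. You don't need radiolabeling for this choice. Report the result as sensor release, since it does not give an absolute amount of lipid lost.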